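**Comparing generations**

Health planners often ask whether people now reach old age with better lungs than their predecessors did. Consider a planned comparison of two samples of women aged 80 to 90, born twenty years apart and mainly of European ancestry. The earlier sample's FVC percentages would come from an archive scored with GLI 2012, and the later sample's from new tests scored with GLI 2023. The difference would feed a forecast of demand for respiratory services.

This design puts the later generation at an artificial disadvantage. GLI 2023 predicts slower late-life FVC decline and, in women of average height beyond about 78, larger volumes than any GLI 2012 group. Identical lungs therefore score lower. First compare both equations across the samples' ages and heights. Convert each archived percentage by multiplying it by old prediction / new prediction. Then score both generations with GLI 2012 Other, the four-group average that keeps the earlier trajectory. Give planners two forecasts, one using GLI 2023 throughout and one using Other throughout.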